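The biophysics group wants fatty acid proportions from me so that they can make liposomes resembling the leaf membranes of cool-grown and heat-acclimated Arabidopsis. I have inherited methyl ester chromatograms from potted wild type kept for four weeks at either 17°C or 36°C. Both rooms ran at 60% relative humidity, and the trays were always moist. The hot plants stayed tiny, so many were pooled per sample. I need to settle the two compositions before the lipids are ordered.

Averaging these peaks would be easy, but the recipe is supposed to represent leaves that grew and acclimated in heat. Tiny plants at 60% humidity may instead have been stalled and injured. At 36°C that air has a vapor pressure deficit near 2.4 kPa, and moist soil does not guarantee that roots can meet the demand. Every liposome measurement would inherit that ambiguity.

I will delay the order and regrow the plants with at least 80% humidity throughout the hot period, which halves the deficit. Since that minimum is only a practical guide, I will log conditions at leaf height and confirm in a pilot that new leaves keep appearing. Seedlings get seven days at 17°C before transfer. Controls stay at 17°C and about 40% humidity for a similar deficit.

After 25–30 days I will profile expanded leaves. The double bond index, Σ(mol% × number of double bonds)/100, should be around 2.4 for cool plants and 1.5 for hot ones. Once growth and profiles both look right, I will send the proportions.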